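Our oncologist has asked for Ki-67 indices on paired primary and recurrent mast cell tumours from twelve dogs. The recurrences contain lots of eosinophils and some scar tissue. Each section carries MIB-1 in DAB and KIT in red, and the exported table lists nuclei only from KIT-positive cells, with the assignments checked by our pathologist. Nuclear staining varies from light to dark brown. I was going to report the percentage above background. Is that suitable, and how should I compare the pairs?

Yes, go ahead with that percentage. Inflamed mast cell tumours cause trouble when software pools all cell types, because faint nonspecific colour in granulocytes can then pass for tumour proliferation. Your table is already restricted to verified KIT-positive cells, which keeps the eosinophils and scar fibroblasts out of both numerator and denominator. Limiting the count to the darkest nuclei would only lose paler mast cells that really are cycling.

Choose regions by the same rule in both specimens from each dog, avoiding ulceration and folds. Confirm that the staining controls are comparable, then use a consistent threshold for nuclear DAB. For each section, calculate 100 × cells positive for both KIT and Ki-67 / all KIT-positive cells. Check a few fields manually as routine quality control.

Subtract each primary's index from that of its recurrence, plot the twelve pairs, and report the average change with a confidence interval. Tell your oncologist how the regions were sampled, since cutoffs developed for manual hotspots do not apply to whole-section scores.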